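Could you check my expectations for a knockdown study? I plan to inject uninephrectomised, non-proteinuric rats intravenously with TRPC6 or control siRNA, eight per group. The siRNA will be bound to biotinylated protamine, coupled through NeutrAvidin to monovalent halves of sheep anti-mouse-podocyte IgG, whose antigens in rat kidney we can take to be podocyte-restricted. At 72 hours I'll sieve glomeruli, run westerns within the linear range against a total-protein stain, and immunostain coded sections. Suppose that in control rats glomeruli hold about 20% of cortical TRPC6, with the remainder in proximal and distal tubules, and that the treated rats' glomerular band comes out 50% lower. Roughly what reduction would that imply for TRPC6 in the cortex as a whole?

I'll start with the bookkeeping. If glomeruli hold 20 of every 100 units of cortical TRPC6 and lose half, they fall to 10, and the cortex falls to 90, provided the tubules keep their 80. That proviso matters, because every 10% of tubular knockdown would add another eight percentage points to the cortical loss.

So I ask whether the siRNA could act in tubules. Proximal cells reabsorb filtered protein regardless of its antigen specificity, so podocyte-restricted binding doesn't exclude uptake. But a half IgG plus NeutrAvidin is already roughly 135 kDa before adding protamine and siRNA, and these rats aren't proteinuric. Only a little should cross the filter, and it meets its podocyte antigen first. Whatever continues downstream enters a scavenging pathway that mostly ends in lysosomes. Any siRNA that comes loose would be filtered more readily, but it faces nucleases and inefficient endosomal escape, and distal cells would take up little. To double my estimate, total tubular TRPC6 would have to fall by about 12%, with a larger fall in the proximal cells doing the uptake. I think that is unlikely, and your stained sections would reveal any marked tubular loss.

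I also wonder about tubular fragments in the sieved glomeruli, which would dilute the apparent knockdown. If they supplied a tenth of the control band, the true glomerular reduction would be about 56% and the cortical reduction about 11%, which hardly changes the answer.

I would therefore expect roughly a 10% reduction in whole-cortex TRPC6, leaving about 90% of control. That could easily be lost in the scatter of a cortical western with eight rats per group, so an apparently unchanged cortical band would be fully compatible with your 50% glomerular knockdown.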